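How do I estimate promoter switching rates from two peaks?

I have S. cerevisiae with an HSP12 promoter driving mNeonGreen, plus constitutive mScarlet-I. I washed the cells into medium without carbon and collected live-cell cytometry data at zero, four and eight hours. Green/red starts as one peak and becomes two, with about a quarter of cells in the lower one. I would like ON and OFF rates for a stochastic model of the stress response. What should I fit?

Normally you would fit a two-state model to the peak weights, but your peaks may not be promoter states. Carbon removal strongly acidifies some yeast cells, which dims mNeonGreen far more than mScarlet-I. Identical expression can then give ratios roughly threefold apart, and your rates would describe acidification. Rescaling to a control median leaves that split intact.

See whether the low cells have kept their red, and starve constitutive controls for both colors. If constitutive green also splits, your peaks do not establish switching.

To get usable data, put mScarlet-I behind HSP12 as the only red protein, and revalidate it with heat shock. Gate unbudded singlets and calculate red height/FSC-H, where FSC-H is forward-scatter height. Constitutive red should correlate with FSC-H and give a single normalized peak.

Since quenching is so far an inference, replace mNeonGreen with constitutive pHluorin2. At four and eight hours, fit two Gaussians to violet-excited/blue-excited emission and compare red/FSC-H between the lower, acidic group and the rest. Consider switching only if two expression states persist, allowing for the groups' different growth.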